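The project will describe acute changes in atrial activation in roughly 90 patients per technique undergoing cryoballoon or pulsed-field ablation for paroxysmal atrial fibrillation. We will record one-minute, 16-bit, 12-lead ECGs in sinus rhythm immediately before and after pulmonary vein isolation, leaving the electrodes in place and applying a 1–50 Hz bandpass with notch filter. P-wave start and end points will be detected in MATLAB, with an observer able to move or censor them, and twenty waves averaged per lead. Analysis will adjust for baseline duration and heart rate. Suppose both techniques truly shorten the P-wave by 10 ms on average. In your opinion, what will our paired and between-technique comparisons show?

The obvious expectation is a clear shortening of about 10 ms within each group and little or no difference between techniques. If individual before-and-after changes have a standard deviation of roughly 10–15 ms, 90 patients give a standard error of about 1–1.6 ms. The true effect would then be at least six standard errors from zero.

What could undo this is the placement of the P-wave boundaries. The wave leaves and rejoins the baseline gradually, and an observer adjusting the markers could easily vary by several milliseconds. To hide the effect, however, random error would have to push the standard deviation of the changes above roughly 35 ms, around a third of an entire P-wave. That is implausible with automated first-pass detection, twenty waves averaged per lead and electrodes left in place. Even an extra 10 ms of error on each recording's final value would raise the standard error only to about 2 ms.

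A consistent habit of marking early or late cancels when each patient's baseline is subtracted, as does much of any filter effect. An observer expecting shortening could nudge the paired estimate, which is the usual reason to code the recordings, but that tendency would be shared by both groups. Creating a difference between techniques would require marking their recordings differently, and nothing in the design suggests that.

The straightforward expectation therefore holds. Each paired comparison should show a reduction near 10 ms, with a 95% confidence interval of roughly ±2–3 ms and very probably p < 0.001. The adjusted between-technique difference should lie near zero, with an interval of roughly ±3–4 ms, and will be nonsignificant about 95% of the time. Report that interval, since it shows how large a difference between cryoballoon and pulsed-field ablation your data can exclude.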